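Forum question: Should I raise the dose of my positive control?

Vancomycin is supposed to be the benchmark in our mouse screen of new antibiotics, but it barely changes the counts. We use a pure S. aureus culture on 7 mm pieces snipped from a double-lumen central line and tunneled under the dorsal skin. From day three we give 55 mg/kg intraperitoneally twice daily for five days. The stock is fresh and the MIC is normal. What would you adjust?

Best answer: Keep that dose for now and look at the pieces. If you only snipped across the line, you implanted two narrow channels with no circulation. Host tissue and leukocytes block such channels, and vancomycin probably struggles to get past them. The bacteria within still count toward your total and can mask the entire treatment effect.

Before you inoculate the next batch, cut down the long axis so that both lumens lie open. Inspect each piece, since one cut can miss a channel. Slide it in with the opened surface downward, resting on the tissue bed. Pieces can turn during insertion, so look again before closing, and handle vehicle animals identically.

How much you will gain is uncertain, and responses can vary between runs. Try a small comparison with your current pieces, scoring each design as mean control log10 CFU minus mean treated log10 CFU, with one averaged value per mouse. Also confirm that untreated counts have plateaued by day three. Resume screening once the benchmark works reproducibly, or you risk discarding active compounds.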